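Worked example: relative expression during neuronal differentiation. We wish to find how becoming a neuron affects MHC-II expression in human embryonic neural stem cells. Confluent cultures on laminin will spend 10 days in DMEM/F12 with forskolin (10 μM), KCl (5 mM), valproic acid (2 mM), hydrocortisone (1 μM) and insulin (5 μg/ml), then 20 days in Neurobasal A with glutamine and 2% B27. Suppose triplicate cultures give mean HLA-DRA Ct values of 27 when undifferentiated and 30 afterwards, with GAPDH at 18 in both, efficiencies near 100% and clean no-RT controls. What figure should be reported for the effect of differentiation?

Let's put the arithmetic up first. HLA-DRA minus GAPDH is 27 − 18 = 9 cycles before differentiation and 30 − 18 = 12 afterwards. That gives a ΔΔCt of 3, and with efficiencies near 100%, relative expression is 2 to the power −3, or 0.125.

This method works best on similar cell populations whose reference gene stays steady. Do we have that? Neural stem cells change their metabolism as they mature, so GAPDH could shift. However, it would have to rise eightfold to create our whole result, and it reads 18 in both conditions. With the usual matched RNA input, that leaves little room for such a shift. A Ct of 30 with clean no-RT controls is also comfortably measurable.

Next we might worry about valproic acid, since inhibiting histone deacetylases can alter MHC-II transcription. That would matter if we harvested on day 10, but our cells then spend 20 days without it. Drug-induced acetylation generally reverses within hours to days, and the transcript pool will have turned over many times. A direct effect would need to leave a lasting eightfold repression independent of cell fate, which is possible but unlikely. Such inhibitors also tend to raise MHC-II expression, whereas we see a fall. The same long interval makes acute effects of forskolin and the added hydrocortisone poor explanations.

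Finally, bulk RNA averages over whatever cells are present, and these cultures will probably retain some glia and progenitors. That doesn't alter the calculation, but it means our figure describes the differentiated culture as a whole.

We should report that HLA-DRA mRNA, normalised to GAPDH, falls to 0.125 of the undifferentiated level after this 30-day neuronal differentiation. That is an eightfold decrease, or 87.5% lower, with a log2 fold change of −3.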